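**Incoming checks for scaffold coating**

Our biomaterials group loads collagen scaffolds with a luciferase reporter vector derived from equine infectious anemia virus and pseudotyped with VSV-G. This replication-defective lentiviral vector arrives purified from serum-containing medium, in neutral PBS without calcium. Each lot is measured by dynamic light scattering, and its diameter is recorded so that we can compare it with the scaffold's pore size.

1. Measure unfiltered stock without assuming single virions. VSV-G lentiviral vectors can cluster at 400-500 nm when serum is scarce, though this backbone needs its own check.
2. Add rising serum concentrations to several dilutions, below pH 7.4. More serum per virion should disperse clusters, which helps identify them.
3. Run serum blanks and check that treated aliquots retain their signal after 0.2 µm filtration, because serum scattering alone can imitate dispersal.
4. Record the size in the actual loading solution, since its composition determines what the pores encounter.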